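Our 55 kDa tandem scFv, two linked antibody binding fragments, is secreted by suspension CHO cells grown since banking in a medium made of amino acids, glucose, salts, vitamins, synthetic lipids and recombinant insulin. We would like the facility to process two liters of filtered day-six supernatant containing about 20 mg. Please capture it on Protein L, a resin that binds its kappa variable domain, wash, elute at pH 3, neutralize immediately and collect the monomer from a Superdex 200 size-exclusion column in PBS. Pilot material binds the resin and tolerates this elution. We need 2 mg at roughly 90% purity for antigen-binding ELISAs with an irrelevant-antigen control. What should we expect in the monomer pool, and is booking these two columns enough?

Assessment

Two liters holding 20 mg is a dilute feed, so my first question is whether the product could escape capture. Protein L resins hold several milligrams or more per milliliter, which puts this load comfortably within a 5 mL column. Only some kappa families bind, but the pilot has settled that.

Could anything else bind specifically and follow it into the eluate? Antibodies or free light chains would be the candidates, but these cells have grown without serum since banking, and CHO cells do not make their own immunoglobulin. Insulin has no kappa domain and is only about 6 kDa. Host proteins will mostly flow through or wash off, and sizing will remove more. Traces of those and of leached Protein L may remain, but missing 90% purity would take over 200 micrograms in a 2 mg pool, far beyond ordinary leaching. The irrelevant-antigen control will also reveal general stickiness.

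What might the acid step cost? Tandem scFvs can aggregate or form domain-swapped dimers, but the pilot tolerates pH 3 and neutralization is immediate. A 110 kDa dimer elutes ahead of the 55 kDa monomer on Superdex 200, while a clipped single scFv of about 27 kDa elutes behind it. With a normal load volume, both are largely excluded when the monomer peak is collected.

Will enough be left? If I assume 80% recovery from capture, 70% monomer and 75% recovery through concentration and sizing, 20 mg becomes about 8 mg. Even with only 30% monomer, the same arithmetic gives 3.6 mg. Overall recovery would have to drop below 10% to miss the target, and nothing described points that way.

I expect the pool to contain several milligrams, probably 5 to 10, of predominantly monomeric tandem scFv in PBS at 90% purity or better, with only traces of host protein and dimer. I am confident that this will serve the ELISAs. The two columns are enough, so go ahead and book them as planned.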